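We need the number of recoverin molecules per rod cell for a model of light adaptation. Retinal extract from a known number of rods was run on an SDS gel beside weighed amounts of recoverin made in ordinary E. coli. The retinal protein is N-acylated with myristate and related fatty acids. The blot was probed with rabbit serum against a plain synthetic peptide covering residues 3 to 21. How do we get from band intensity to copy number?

Serum against an unmodified N-terminal peptide can be almost blind to myristoylated protein, even after SDS and with Gly2 outside the immunogen. Ordinary E. coli adds no myristate, so the standard gives signal kN for N molecules, whereas acylated protein gives rkN, with r its relative detectability. The curve therefore returns rN, potentially a small fraction of the truth. Evidence for this is narrow, so check your serum by blotting equal amounts of both forms. Calibrate with an antibody against a distant epitope, then divide by the number of rods loaded.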